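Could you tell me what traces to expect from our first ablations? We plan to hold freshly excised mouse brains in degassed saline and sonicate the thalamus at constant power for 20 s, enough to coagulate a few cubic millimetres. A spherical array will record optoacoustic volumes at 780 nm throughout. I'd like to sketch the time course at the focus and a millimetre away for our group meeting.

Before you draw anything, notice that you'll be measuring through the very material you are transforming. When a treatment changes how a probe travels, the reading reflects both the state of the target and how much probe arrives, and the two can pull in opposite directions.

Your signal is the product of absorption, local light fluence and the Grüneisen parameter, which describes how efficiently heat becomes pressure. Warming raises the last of these. Coagulation increases scattering, which probably deprives the core of light. If you expect a steepening climb that peaks at switch-off, you could mistake your most damaged tissue for the least treated.

So sketch a focal trace that rises, peaks and falls with the ultrasound still on, perhaps turning only a quarter of the way through. Draw uncoagulated surroundings rising to a plateau, possibly above the core's final level. Label the sketch provisional, because other labs' results are mixed and the timing will depend on your conditions.

To check it, record 10 s of baseline and convert each voxel to fractional change from its baseline median. Average in ellipsoidal shells 0.25–0.5 mm thick around the focus, and fit A(1 − exp(−t/τ)) to the sonication frames alone. Provisionally call a shell lesioned if it rises above noise, breaks off, and fits with R² below 0.95. Then section those brains and see whether the flagged shells match the coagulated tissue.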